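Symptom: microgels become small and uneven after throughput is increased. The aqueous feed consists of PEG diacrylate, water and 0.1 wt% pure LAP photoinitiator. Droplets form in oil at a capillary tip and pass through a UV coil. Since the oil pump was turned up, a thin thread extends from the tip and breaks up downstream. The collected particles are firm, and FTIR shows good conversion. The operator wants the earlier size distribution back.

The standard remedy is to slow the oil until dripping returns, and its weakness is that it can overlook a cause in the recipe. That happens with water-dispersible TPO powders that are mostly surfactant. Just 0.1 wt% of those can lower interfacial tension enough to spoil uniformity, so one starts near 0.001 wt% and relies on concentrated monomer, around 25 wt%, and about 20 minutes of UV.

This feed uses pure LAP, which brings no surfactant carrier with it. The thread appeared when the oil sped up, so treat it as ordinary flow-driven jetting and leave the initiator alone.

1. Return to the last oil flow that gave steady dripping, and let the line settle.
2. Confirm that drops detach one at a time near the tip.
3. Measure about 100 fresh particles in oil, aiming for a diameter coefficient of variation below 10%.
4. Recheck conversion by FTIR. Slower flow lengthens exposure, so the cure should hold.

If more output is needed, raise the flows in small steps and stop before a thread forms.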